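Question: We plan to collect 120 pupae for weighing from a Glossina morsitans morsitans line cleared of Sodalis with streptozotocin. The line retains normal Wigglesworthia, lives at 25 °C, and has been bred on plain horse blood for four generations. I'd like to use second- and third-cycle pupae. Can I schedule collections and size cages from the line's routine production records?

Best answer: Most people would worry about losing the obligate symbiont, but your line has its normal complement. What catches my eye is the reliance on later broods in a stock with a drug history, since treatment can injure an animal even when its essential bacteria survive. Females drinking streptozotocin at 2.5–20 µg/ml suffer ovarian atrophy and deposit nothing after cycle one, despite unchanged Wigglesworthia. That is why clearance is done with continuous feeding at 0.5 µg/ml.

The damage is probably direct toxicity, however, and that requires exposure. After four generations on plain blood, neither your females nor their mothers have encountered the compound.

So yes, schedule as usual. Mate the females at three to four days old, divide 120 by the line's combined second- and third-cycle yield per starting female, and stock that many with your ordinary margin.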